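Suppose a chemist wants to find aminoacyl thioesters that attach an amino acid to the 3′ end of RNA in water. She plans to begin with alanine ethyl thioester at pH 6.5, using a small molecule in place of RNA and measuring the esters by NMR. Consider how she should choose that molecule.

She should use a plain, unprotected nucleoside such as adenosine.

Question 1: Why not 5′-AMP?

Answer: Its phosphate monoester strongly suppresses diol acylation, a penalty that RNA's phosphodiester escapes.

Question 2: Will adenosine's exposed 5′-hydroxyl interfere?

Answer: It barely reacts.

Question 3: Given that laboratories report differing results, what should settle her choice?

Answer: She should treat adenosine, 5′-AMP and a short RNA duplex separately with 200 mM thioester at a confirmed pH of 6.5. If adenosine roughly tracks the duplex with little 5′-ester, she keeps it. If not, she screens on the duplex.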